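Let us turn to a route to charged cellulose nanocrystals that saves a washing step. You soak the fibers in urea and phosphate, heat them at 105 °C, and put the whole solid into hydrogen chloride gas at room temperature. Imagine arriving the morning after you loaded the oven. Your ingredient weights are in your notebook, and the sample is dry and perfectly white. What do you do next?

Call it finished, and you have mistaken drying for curing. In the gas, that white solid will turn black almost immediately, and it will stay black. Leftover urea or its breakdown products seem responsible, although the mechanism is unknown. So leave it in the ventilated oven and keep weighing it. You want the mass to level off near your starting dry solids minus the urea, which takes roughly two to three days. Then let it regain a little moisture and test a pinch in HCl before you commit the batch.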